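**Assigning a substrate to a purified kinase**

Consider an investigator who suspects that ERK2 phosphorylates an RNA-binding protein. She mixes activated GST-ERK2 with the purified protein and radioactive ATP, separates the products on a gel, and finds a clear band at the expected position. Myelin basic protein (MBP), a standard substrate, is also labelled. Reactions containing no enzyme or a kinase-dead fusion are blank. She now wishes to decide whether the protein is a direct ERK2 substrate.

The only active enzyme in this experiment carries GST, a fusion partner of about 26 kDa. A preparation of this kind can have broader specificity than the kinase it contains, labelling a new protein while behaving normally towards a standard one. The tag might alter conformation or substrate binding, or bring along a contaminant that enables the reaction. The mechanism is unsettled, and the evidence is too narrow to say how many kinases are affected.

Conventional controls give the same results whether the activity is intrinsic or tag-dependent. MBP is labelled in both cases, and the dead mutant is blank in both. Other laboratories using the fusion would reproduce either result. The deciding experiment must therefore change the tag.

Begin with a single preparation. Treat half with the appropriate protease, then remove the protease and liberated GST. Mock-treat the other half, and examine both on a stained gel for cleavage and degradation. Obtain a similarly activated version with a small tag as well, if possible also from another expression host.

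Next, assay each form on the candidate and MBP in parallel, holding molar concentrations, reaction times and exposures constant. Titrate the enzyme and, where the response is linear, calculate:

Specificity ratio = (candidate signal − its background)/(MBP signal − its background).

Similar ratios across the forms, together with the inactive mutant, justify reporting direct phosphorylation in vitro at that relative efficiency. When cleavage removes the candidate band alone, the activity is reported as dependent on the tagged preparation. When it removes both bands, enzyme damage is the first suspect.

Finally, test the candidate in its native form, such as its complex with RNA, and titrate any other kinase known to modify the same site alongside ERK2. A negative result applies only to the assay used, and a positive one does not demonstrate a cellular role. The tag comparison can be omitted when untagged enzyme has already shown the activity under comparable conditions.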